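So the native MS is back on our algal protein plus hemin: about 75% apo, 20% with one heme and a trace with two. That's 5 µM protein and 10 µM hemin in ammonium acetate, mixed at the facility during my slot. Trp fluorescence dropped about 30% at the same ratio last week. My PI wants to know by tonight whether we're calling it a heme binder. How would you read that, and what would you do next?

I'd tell your PI it is a candidate heme binder, but not yet confirmed. Hemin can stick nonspecifically during electrospray, and 20% singly bound with a trace of double fits that or weak binding. Hemin also absorbs excitation and emission light, which could explain much of the Trp drop. Conversely, brief mixing and poor hemin solubility in ammonium acetate could understate real binding.

Today, if possible, scan 5 µM hemin with and without 10 µM protein in your usual buffer after 30 minutes. A sharper, shifted Soret peak would be good evidence, especially if it saturates on titration. If none appears, follow both samples for six hours in the dark, with and without 5 mM DTT, since an occasional protein binds slowly without reductant. Repeat the fluorescence with N-acetyltryptophanamide to measure the inner filter effect.

For another MS slot, preload the protein, exchange into ammonium acetate, and include a similarly sized nonbinding protein as a control.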